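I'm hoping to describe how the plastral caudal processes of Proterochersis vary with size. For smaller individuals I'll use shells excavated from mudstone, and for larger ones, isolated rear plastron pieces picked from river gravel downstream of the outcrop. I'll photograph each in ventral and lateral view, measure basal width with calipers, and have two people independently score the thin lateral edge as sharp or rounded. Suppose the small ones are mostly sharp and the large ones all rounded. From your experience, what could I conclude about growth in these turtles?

It's tempting to read that as edges becoming blunter with growth, but let me think about what each set has been through. The small shells stayed in mudstone, which tends to protect fine margins. The large pieces weathered out and tumbled among gravel, where a thin projecting edge is among the first things to wear. Damage scattered across both sizes would mostly add noise, but here every large specimen went through the river and no small one did. Even if all were sharp in life, you could get exactly your pattern, and two scorers would simply agree on the worn shape.

Could you separate the explanations? Under magnification, I'd look for intact bone surface continuing around the edge, as opposed to polish, truncated texture or exposed spongy bone. Better still would be large specimens from the mudstone, with small gravel pieces as a check on what transport does.

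As it stands, you couldn't conclude that the edges rounded with growth, because size and river wear are completely confounded.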